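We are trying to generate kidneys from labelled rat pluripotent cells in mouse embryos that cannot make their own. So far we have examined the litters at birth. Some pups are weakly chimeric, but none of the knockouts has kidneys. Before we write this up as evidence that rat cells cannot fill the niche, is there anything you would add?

Repeat the experiment with collection at E13.5, because any rescued embryos may have died long before birth. Limited evidence puts rescue above roughly 30–40% tail chimerism, a level at which survival ends around E14.5.

Use Osr1-null hosts if possible. Genotype each live embryo, measure labelled tail cells by flow cytometry, and graph kidney number against that percentage to locate your own threshold. Give rescue rates separately for nulls above and below it. Without highly chimeric nulls, a negative result settles nothing. To see later differentiation, keep explanted kidneys in filter culture for five to seven days.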